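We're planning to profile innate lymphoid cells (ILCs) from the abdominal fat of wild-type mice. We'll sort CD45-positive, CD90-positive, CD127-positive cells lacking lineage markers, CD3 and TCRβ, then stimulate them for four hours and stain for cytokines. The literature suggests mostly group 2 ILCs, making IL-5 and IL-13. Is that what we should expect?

You may well see those, but your cells' identity rests wholly on a marker combination. Such combinations can capture unexamined populations, whose traits then get assigned to the intended one. In rat cell reprogramming, the oligodendrocyte marker O4 also labels cells that haven't fully converted, flattering the yield.

For you, the candidates are T cells, which share CD90 and CD127 and can downregulate CD3 with their receptor. I suspect they would raise your count and contribute cytokines that you would call innate.

In Rorc fate-mapping mice, apparent T cells can be roughly 40–80% of the reporter-positive ILC gate after the same exclusions, unless CD5-positive cells are removed. That figure isn't established for fat or group 2 ILCs, so check. Add CD5 in its own channel, sort both fractions, and compare Trac and Trdc transcripts against αβ T, γδ T and non-T-cell controls. If the CD5-positive fraction resembles T cells, report ILC cytokines from the negative fraction only.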